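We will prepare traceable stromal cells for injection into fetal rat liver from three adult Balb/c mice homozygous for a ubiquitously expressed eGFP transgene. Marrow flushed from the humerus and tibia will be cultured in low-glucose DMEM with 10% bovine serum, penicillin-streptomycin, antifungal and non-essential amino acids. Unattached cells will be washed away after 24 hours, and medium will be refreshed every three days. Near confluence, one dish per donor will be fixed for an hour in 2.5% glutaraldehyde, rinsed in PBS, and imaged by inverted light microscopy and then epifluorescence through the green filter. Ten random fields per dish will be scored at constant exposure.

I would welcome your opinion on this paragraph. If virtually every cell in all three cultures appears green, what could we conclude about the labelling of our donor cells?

Let's start with everything in the dish that could emit green light. We expect eGFP, since the donors are homozygous and the promoter is ubiquitous. But expression can vary or be silenced in culture, which is why we are checking.

Could natural autofluorescence fool us? Flavins and lysosomal pigments glow faintly, especially in the macrophages that persist in mouse marrow cultures, and medium adds some haze. However, we rinse the medium away, and native cellular fluorescence is usually far below a good eGFP signal. Alone, it would be unlikely to make every cell convincingly green.

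Now we come to the fixative. Glutaraldehyde reacts with protein amines to form conjugated products that fluoresce broadly, including strongly through a green filter. An hour at 2.5% is ample to produce this in every cell, with or without the transgene, and PBS cannot remove it because the products are covalently bound. Fixation may also dim eGFP itself. The background could therefore rival or exceed the signal we want, and a wild-type culture treated this way would very probably look green too. Constant exposure and agreement among three donors won't help, because every dish shares the artefact.

So we could conclude almost nothing about labelling from that result. The cells may well express eGFP, but this preparation cannot tell us what fraction do. We should image them live in phenol-red-free buffer, or after about 10 to 15 minutes in fresh 4% paraformaldehyde, alongside identically handled wild-type Balb/c cells that set the threshold. Better still, we can run flow cytometry on live cells at the passage we will inject, adding CD45 to separate blood-lineage cells from stroma. For tracing them in the liver, we should again avoid glutaraldehyde and confirm with an anti-GFP antibody.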